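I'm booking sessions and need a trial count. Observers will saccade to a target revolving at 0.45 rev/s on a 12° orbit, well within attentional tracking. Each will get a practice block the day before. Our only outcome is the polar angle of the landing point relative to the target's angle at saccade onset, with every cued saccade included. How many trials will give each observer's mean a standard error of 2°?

Early learning might inflate the variance, but the practice block should absorb most of it.

A speed that suits attention can still be too fast for the movement used to report position. Yours is 34°/s, at which saccades cover only about 0.8 of the radius. If landing distance mattered, I'd suggest staying near 20°/s for a gain of 0.85. However, shortening a vector leaves its angle unchanged, and you aren't selecting trials by amplitude, so the undershoot can't alter your outcome.

Keep your speed and do the ordinary calculation. Directional standard deviation at this radius is roughly √[6.5² + (360 × 0.45 × 0.087)²], or 15.5°. Dividing by 2 and squaring gives about 60, so book time for 60 usable trials per observer, plus your normal allowance for blinks.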